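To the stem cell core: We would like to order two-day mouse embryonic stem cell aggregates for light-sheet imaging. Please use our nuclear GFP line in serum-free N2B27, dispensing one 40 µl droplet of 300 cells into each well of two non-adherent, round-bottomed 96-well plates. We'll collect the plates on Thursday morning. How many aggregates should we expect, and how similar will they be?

Any forecast here means translating portions dispensed into structures formed. Cells do that assembly themselves, so a figure taken from a different pairing of medium and vessel can mislead. Your mention of N2B27 droplets brings one such case to mind: hanging drops of about 800–1,000 cells in that medium typically produce multiple aggregates of mixed sizes, more numerous and smaller than a one-per-drop estimate predicts.

That behaviour is unexplained, but it belongs to the hanging format, and nothing in your order hangs from a lid. Your droplets go into round-bottomed wells, where cells in the same medium gather into one body. Expect one aggregate per well, about 192 altogether, and broadly similar in size. We'll seed the plates as requested on Tuesday.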